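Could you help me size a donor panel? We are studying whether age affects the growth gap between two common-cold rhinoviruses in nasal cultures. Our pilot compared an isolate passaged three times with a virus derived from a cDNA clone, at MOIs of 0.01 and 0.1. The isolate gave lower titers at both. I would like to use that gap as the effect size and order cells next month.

Hold the order until you know the gap belongs to the strains. Defective interfering particles from passaging can depress growth at both your doses, and extra donors would merely reproduce that bias.

First, repeat the pilot with 0.001 alongside 0.01 and 0.1, using three same-batch inserts per virus and dose. Prespecify 0.001 as primary, since dilution makes coinfection uncommon.

If the gap holds throughout, size the panel from the lowest-dose estimate. If it closes at 0.001, treat it as a likely stock effect. That cutoff is not established for rhinovirus, so confirm with a separately prepared isolate stock.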